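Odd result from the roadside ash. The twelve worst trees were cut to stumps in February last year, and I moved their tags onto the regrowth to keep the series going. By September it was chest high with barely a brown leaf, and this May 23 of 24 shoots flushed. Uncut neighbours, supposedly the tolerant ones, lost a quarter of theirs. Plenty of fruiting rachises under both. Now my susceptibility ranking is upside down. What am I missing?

Most likely your ranking is fine, and moving the tags changed what you were measuring. Very vigorous shoots from the base of an ash tend to show little leaf necrosis and survive their first winter even on highly susceptible trees, and chest-high stump regrowth fits that description. Why is unclear, and it does not show lasting resistance: ash coppice often looks excellent for a year or two and then dies back. Felling also removed years of accumulated infection, whereas the neighbours' twigs can die from older cankers further down the branch. With rachises under both groups, a lack of spores is unlikely.

I would check these in order:

1. The shoots are probably not comparable. Count the leaf scars on last year's growth in both groups. More than about 20 is a rough marker for very vigorous shoots, which should stay out of the ranking.

2. The neighbours may be paying for older infections. Trace each dead shoot downwards, paring the bark if necessary. Death from a canker in older wood should be scored separately from a lesion that began on last year's growth. This could narrow the mortality gap, but would not explain the clean leaves.

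3. The regrowth may already be infected. Thick, vigorous shoots take longer to girdle and can flush above a lesion, while their younger leaves stay green later. Inspect all 24 around the leaf scars, mark any lesion edges and look again in late summer.

4. The tags may have gone on the best shoots. Score every shoot on each stool, including dead ones, and compare by tree, since you have only twelve replicates.

5. Some of the original twelve may have looked bad for other reasons, such as salt, trenching or root damage. Check their positions and any old photographs, and examine the collars for lesions and honey fungus.

End the original series for those trees at felling, keep their pre-cut ranks, and start the regrowth as a separate series linked by tree ID. Follow it for another two or three years, until it has ordinary side shoots to compare, before revising anything. Tolerant trees still lose shoots, so a quarter in one year does not disqualify the neighbours.

If you need a firm ranking of inherent susceptibility, graft both groups onto common rootstock and compare them at one site.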